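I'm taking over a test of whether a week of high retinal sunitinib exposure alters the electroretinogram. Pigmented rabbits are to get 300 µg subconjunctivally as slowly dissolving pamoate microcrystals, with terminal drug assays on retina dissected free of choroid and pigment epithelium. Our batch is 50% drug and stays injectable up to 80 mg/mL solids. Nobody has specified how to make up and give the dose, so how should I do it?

The usual concern would be melanin-bound drug inflating the retinal reading, but the dissection already deals with that. What remains open is the area over which the solid will sit while it dissolves. My instinct is to maximise it. Yet two processes are competing for each dissolved molecule, delivery and washout, and a bigger area gives both more to work with.

For me, delivery runs inward through sclera, and washout runs through the conjunctiva's blood vessels and lymphatics. I couldn't work out the winner from first principles. With this formulation, though, high volume tends to mean less retinal drug at a week, probably through washout and perhaps through reflux. In a safety test that is the dangerous direction: I might record normal traces from lightly exposed retinas and call the drug harmless.

Since a small, dense injection can deliver several times more than the same dose in hundreds of microlitres, I'll go as low as I reproducibly can. The minimum is 300 µg divided by 0.5 × 80 µg/µL, or 7.5 µL. I'll mix just before drawing up, assay what the needle expels, inject posteriorly and note any leakage. Controls will get 7.5 µL of vehicle. The size of the gain is uncertain, so I'll report each electroretinogram against that eye's measured drug and active metabolite.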